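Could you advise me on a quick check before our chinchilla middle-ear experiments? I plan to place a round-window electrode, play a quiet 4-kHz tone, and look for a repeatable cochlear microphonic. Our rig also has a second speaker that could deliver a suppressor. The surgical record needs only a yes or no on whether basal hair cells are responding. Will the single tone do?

Use the single tone, because the probe-alone microphonic is enough for a gross check that basal hair cells respond.

Suppressor spacing matters when you subtract responses to examine a particular cochlear place. In that work, a suppressor near the probe leaves a small residual, and one at 2.1 times the probe frequency gives more signal while reporting on its own place. Your record asks for no location, so you need no subtraction.

Record the tone twice, and if the microphonic repeats clearly above noise, enter a yes and proceed.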